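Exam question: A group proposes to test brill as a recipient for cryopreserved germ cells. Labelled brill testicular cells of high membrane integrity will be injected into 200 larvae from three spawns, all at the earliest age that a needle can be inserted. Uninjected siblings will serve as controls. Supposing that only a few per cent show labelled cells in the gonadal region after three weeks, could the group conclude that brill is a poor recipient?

Model answer: No. The design samples one moment in the life of a rapidly changing animal, while the conclusion concerns the whole species. When success depends on development, a low value at one age cannot distinguish an unsuitable host from a suitable one tried at the wrong time. Nor is the earliest age necessarily the most favourable, since the tissue may become receptive later, and only briefly.

Here, the three spawns would show that the result is repeatable, but all share the same timing. The group could conclude only that very young brill incorporate poorly under this procedure. Going further risks abandoning a useful recipient.

Senegalese sole shows that the risk is real. Its youngest injectable larvae give about one positive in ten or fewer, yet those just entering metamorphosis, at around ten days and 5.2 mm at 22 °C, give about one in four. The rate then falls again. A short receptive period in the gonad is the probable explanation, although it is unproven.

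Whether brill has such a peak must be tested. The group should divide each spawn among injections before metamorphosis, at its onset and after it, with equal doses and age-matched controls. It should score each batch three weeks after injection, and judge brill by its best stage.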